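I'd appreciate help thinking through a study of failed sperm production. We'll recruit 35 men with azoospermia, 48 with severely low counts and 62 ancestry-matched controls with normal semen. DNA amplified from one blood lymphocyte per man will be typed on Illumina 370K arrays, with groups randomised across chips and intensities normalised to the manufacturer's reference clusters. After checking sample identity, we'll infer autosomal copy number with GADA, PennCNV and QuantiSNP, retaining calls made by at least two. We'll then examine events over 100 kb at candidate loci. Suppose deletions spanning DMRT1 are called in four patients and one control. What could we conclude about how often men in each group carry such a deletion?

My main concern is what reaches the array. One lymphocyte contains just two copies of DMRT1, and whole-genome amplification copies them unevenly, often losing an allele or under-representing long stretches. That produces low intensity and apparent homozygosity, the very signature of a deletion. Reference clusters built from unamplified DNA will not correct it.

Ordinary hybridisation noise would seldom produce a large consensus call from good bulk DNA. Here, though, all three algorithms read the same amplification artefact, so agreement offers little protection. A 100 kb interval holds only about a dozen probes on average, whereas single-cell arrays are generally dependable only at megabase scale. A false call rate of about 3% at this locus would explain all five findings, which is entirely plausible, and real deletions could be missed too. Even a real loss in one cell might be somatic, although that is much less likely than an artefact.

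You therefore couldn't conclude how often either group carries the deletion. The 4 of 83 (4.8%) and 1 of 62 (1.6%) are call rates, probably mostly or wholly artefactual, and they don't differ convincingly anyway. Type unamplified DNA from bulk blood in all 145 men, and confirm DMRT1 calls by MLPA or digital PCR.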